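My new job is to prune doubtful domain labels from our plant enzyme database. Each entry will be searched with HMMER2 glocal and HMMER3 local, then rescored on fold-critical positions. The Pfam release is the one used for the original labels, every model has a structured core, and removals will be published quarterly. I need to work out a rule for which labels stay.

Changed family definitions would be the natural worry, but the release is the same.

What gives me pause is that I'll be auditing candidates that two tools have already screened in different ways. An error that got through a tough screen is likely to impress a similar examiner. Here the tough screen is HMMER3's prefilter, while glocal HMMER2 reports many bad full-length fits. That probably helps explain why HMMER3's wrong-superfamily hits come out of rescoring looking better. A uniform rule would spare a larger share of them, and I'd be certifying labels that I was meant to remove.

So I need two measured cutoffs, with HMMER3's likely to be 100 to 1,000 times smaller. I'll search SCOP sequences, count hits outside each superfamily's full set of models as negatives, and find where each program passes just 1% of those it reports. I anticipate about 1e-6 for HMMER2 and 1e-9 for HMMER3. Before deleting anything, I'll check on held-out superfamilies how many correct labels each cutoff would cost.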